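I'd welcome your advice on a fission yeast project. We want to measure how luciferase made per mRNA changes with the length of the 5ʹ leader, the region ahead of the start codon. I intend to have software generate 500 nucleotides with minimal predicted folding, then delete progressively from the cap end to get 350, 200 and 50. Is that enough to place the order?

Change the design first. In budding yeast reporters, extending an unstructured leader from 50 to 500 nucleotides costs about eightfold, but only about twofold when repressive cytosine-rich motifs are excluded and the cap end stays fixed. If fission yeast behaves similarly, your deletions would overstate length's cost.

Keep the first 50 nucleotides and start codon context identical, and extend between them, avoiding folding, upstream start codons and, as a precaution, those motifs. Also order an independently designed 500-nucleotide leader sharing only those ends. If the two longest leaders differ in luciferase per mRNA, redesign before blaming length.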